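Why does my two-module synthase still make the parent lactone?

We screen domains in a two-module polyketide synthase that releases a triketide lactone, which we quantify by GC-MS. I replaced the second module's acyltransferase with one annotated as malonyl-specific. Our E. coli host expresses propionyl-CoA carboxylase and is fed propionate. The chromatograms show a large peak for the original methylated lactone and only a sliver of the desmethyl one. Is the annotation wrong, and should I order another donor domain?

Best answer: The ratio of two competing products reflects substrate supply as well as enzyme preference, whatever the synthase's size or the detector. As a working model, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the whole module's selectivity.

Your feed builds up methylmalonyl-CoA. Malonyl-CoA, meanwhile, is tightly regulated, drained by fatty acid synthesis and depleted in stationary phase. A correctly annotated domain could give your chromatogram, so change the supply before ordering anything.

1. Add Rhizobium trifolii matC, which encodes a malonate importer, and matB, which encodes a malonyl-CoA ligase. This is the essential change, because malonate does little without them. Integration at a neutral site under lacUV5 saves a plasmid.
2. Grow the cells in rich defined medium to an OD600 of 0.6 and cool them to 18 °C. Add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate, and incubate for six days. Your first module still needs the propionate.
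3. Run hosts with and without matBC, each with and without malonate. Then titrate malonate at fixed propionate, watching titre and growth, since high doses slow the cells.
4. Calibrate both GC-MS peaks and report both titres, their molar ratio, the host and the feed. The desmethyl titre itself should rise, and the rise should require both the genes and malonate.
5. Judge the domain from the supplemented cultures. If the ratio hardly changes, first confirm that malonyl-CoA rose, using LC-MS or a parallel culture expressing RppA, whose product flaviolin absorbs at 340 and 520 nm. If it did, investigate folding and ketosynthase gatekeeping.

The ratio can move more than a hundredfold, although titre may stay low. Evidence across domains is thin, so let your four conditions decide. Until then, list this domain as undetermined.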